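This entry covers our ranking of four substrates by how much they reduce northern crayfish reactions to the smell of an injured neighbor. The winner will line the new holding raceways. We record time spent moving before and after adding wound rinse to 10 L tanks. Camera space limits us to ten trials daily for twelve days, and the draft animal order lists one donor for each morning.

Prepare one frozen batch for the whole ranking.

1. Chill and kill three donors, including both sexes. Rinse each one's cut surfaces with 100 mL of water.
2. Filter and pool, because daily donors add variation that can blur substrate differences.
3. Immediately freeze daily portions at −20°C, where activity lasts about a month.
4. Thaw one daily and dilute tenfold, which remains ample. Deliver 20 mL per tank within 3.5 hours.
5. Confirm throughout that cue slows crayfish more than water does, since laboratories disagree about freezing.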